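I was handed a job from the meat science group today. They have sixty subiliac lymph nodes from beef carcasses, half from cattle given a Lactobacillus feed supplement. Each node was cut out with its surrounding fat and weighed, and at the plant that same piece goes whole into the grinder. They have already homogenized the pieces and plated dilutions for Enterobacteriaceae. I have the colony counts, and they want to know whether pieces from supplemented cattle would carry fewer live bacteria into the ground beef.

My first thought is whether these counts need microscopy beside them. A node homogenate includes the capsule and attached lymphatics, and bacteria lodged there grow on a plate just as well as bacteria from the interior. That matters when someone claims entry into the lymphoid tissue. For such a claim, I would want bacteria counted by compartment across whole stained sections as well.

Here, though, the whole piece goes into the grinder. A live bacterium on the capsule ends up in the beef just as one in a T-cell zone does. The material they plated is exactly the material they care about, so culture answers the question.

I'll go ahead as usual. For each piece, I'll divide colonies by the volume plated, then multiply by the dilution factor and the total homogenate volume. I'll compare the groups on a log scale, allowing for shared pens and treating blank plates as below the detection limit. The report will give colony-forming units per piece and per gram, with confidence intervals.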